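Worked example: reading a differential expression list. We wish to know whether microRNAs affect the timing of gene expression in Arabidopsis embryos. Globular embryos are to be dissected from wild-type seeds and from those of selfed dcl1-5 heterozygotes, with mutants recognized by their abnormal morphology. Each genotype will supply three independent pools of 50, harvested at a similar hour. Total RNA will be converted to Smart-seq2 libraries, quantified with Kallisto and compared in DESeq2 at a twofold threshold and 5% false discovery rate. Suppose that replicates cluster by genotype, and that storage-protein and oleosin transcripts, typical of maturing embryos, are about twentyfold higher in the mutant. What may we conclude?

Let's start with what our tools assume. Smart-seq2 was developed for tiny amounts of mammalian RNA and needs polyadenylated transcripts, which these plant messages are. DESeq2 assumes that most genes provide a stable baseline, and losing microRNAs could strain that. But to create our result, the typical transcript would have to fall about twentyfold while storage transcripts stayed put. A modest normalization shift is plausible, but one that large is not.

Unlike cultured cells, our embryos come wrapped in endosperm and seed coat, which can contribute RNA. Could carryover explain the signal? We would need far more of it in every mutant pool, despite identical dissection, and from tissues that are not yet in their main storage phase either. That is unlikely, and we can inspect seed coat and endosperm markers in the reads we already have.

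We also rely on shape as a guide to age, and dcl1-5 embryos develop abnormally and eventually arrest. If we picked arrested mutants from much older siliques, maturation could be running on schedule. However, the storage programme normally rises strongly several days after the globular stage, and these mutants can be recognized early by their abnormal basal divisions. Their normal siblings give us a clock in each silique. In a globular-stage collection, a lag of hours or even a day is unlikely to explain this switch, whereas siblings with elongated cotyledons would be obvious during dissection.

We may therefore conclude that embryos lacking DCL1 express maturation genes prematurely. Since DCL1 is the main enzyme producing plant microRNAs, this supports a role for microRNAs in holding back the maturation programme during early embryogenesis. The list does not tell us which microRNAs are responsible, or that storage-protein and oleosin transcripts are direct targets. They more likely respond to derepressed upstream regulators.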